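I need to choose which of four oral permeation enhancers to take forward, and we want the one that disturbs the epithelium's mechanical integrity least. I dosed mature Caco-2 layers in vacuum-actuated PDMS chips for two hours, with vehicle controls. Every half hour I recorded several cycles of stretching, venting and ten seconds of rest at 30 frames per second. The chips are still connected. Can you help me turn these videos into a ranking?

The usual analysis would rank the enhancers by change in peak strain, but that could make all four look harmless. PDMS carries so much of the load that destroying the epithelium may not visibly alter the stretch. The same epithelium can nevertheless extend recoil time by roughly half, probably through damping. Build the ranking on the frames after venting.

1. Leave the tubing and valves exactly as they are. Step through several pressures to confirm a linear steady strain response.
2. Select cycles that reached a plateau, ideally near 10% strain, and then vented sharply. Reject those that lose focus.
3. Turn channel width into strain using ε = (w − w_rest)/w_rest. Fit at least five seconds following any instantaneous drop with ε(t) = ε_rest + A·exp(−t/τ_c), and examine the residuals. The fitted τ_c is the retardation time.
4. Check that the vehicle chips kept a stable τ_c over both hours.
5. Reserve some chips for junction imaging. Treat the others with trypsin for about an hour, make sure no cells remain and film more releases. This gives each chip's own delay from PDMS and pneumatics, which could otherwise distort your ranking.
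6. Calculate the fraction of tissue-associated delay retained at each time: R = (τ_treated − τ_bare)/(τ_initial − τ_bare). Values near one suggest preserved integrity, while values near zero mean the chip recoils as though empty. R is not a measure of Young's modulus.
7. At comparably effective doses, favor the enhancer that keeps R highest. Treat candidates as tied if they differ by no more than the scatter across releases and chips.

Support for this readout is limited, and labs disagree, so check the order against your junction images. If initial and bare times are indistinguishable, R is meaningless. Investigate culture maturity and vent speed before choosing a compound.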